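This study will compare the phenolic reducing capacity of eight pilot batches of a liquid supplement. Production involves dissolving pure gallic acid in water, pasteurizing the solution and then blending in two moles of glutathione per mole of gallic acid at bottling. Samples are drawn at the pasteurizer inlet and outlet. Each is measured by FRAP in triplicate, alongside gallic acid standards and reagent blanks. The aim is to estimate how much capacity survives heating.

FRAP overstates phenolic capacity when a small thiol shares the assay tube with the phenol. A twofold excess can roughly double the response even though the thiol barely reacts alone. Such samples need mercury(II) masking for the phenolic contribution, or CUPRAC for an additive total. Here, both sampling points come before glutathione is added. The samples contain no thiol, so we will use ordinary FRAP calibration without masking.

1. We will confirm that standards and samples were run with the same reagent, volumes and path length, and read after six minutes at room temperature. Outlet samples must have cooled before measurement.
2. We will subtract the reagent blank from all readings and fit a straight line of absorbance against standard concentration for each run, inspecting the residuals for curvature.
3. Any sample outside the linear range will be measured again at a suitable dilution.
4. We will average each set of triplicates and calculate capacity as dilution factor × (corrected absorbance − intercept)/slope, expressed in gallic acid equivalents.
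5. Retention for each batch will be calculated as 100 × outlet capacity/inlet capacity. Pairing the values accounts for differences in starting concentration.
6. We will report all eight retention values, their mean and a 95% confidence interval based on the t distribution with seven degrees of freedom. The batch is the independent unit, while triplicates describe only measurement precision.

A fall between inlet and outlet will be read as a loss of reducing capacity during pasteurization. It will not be equated with an exact loss of gallic acid, because breakdown products may also reduce iron. The conclusions will apply to the solution as it leaves the pasteurizer.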